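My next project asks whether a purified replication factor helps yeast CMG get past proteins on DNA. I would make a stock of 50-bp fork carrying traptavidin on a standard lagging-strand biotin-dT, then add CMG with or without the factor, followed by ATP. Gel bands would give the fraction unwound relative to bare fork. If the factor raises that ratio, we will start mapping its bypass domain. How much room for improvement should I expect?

A quick rescue result could send you mapping a bypass domain in a protein that only helps loading. With your stock, unwinding can fall by about half because traptavidin is present while CMG loads. Expect that part of the deficit to vanish when CMG goes on first, possibly leaving little to rescue.

Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Add traptavidin at an amount and for a time that saturate a pilot gel shift. Add the factor or its buffer, then an equal volume of 5 mM ATP mix with excess biotin, and allow 10 minutes at 30°C. Confirm that the bound fraction matches a reaction lacking free biotin.

Include bare and pre-coated forks, each with and without the factor, and a helicase-free biotin challenge of the duplex. Keep traptavidin, since streptavidin would need a PEG4 spacer to stay on reliably.

Start mapping only if a roadblock-specific deficit survives loading CMG first and the factor relieves it.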